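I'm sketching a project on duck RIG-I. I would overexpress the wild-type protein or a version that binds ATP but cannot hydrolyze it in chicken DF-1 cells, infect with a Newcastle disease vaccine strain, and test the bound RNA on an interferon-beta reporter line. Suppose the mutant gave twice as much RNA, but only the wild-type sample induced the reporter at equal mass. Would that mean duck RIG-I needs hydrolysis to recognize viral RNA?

It would tell me only that the mutant's RNA was less stimulatory at that dose. The reporter responds to whatever mixture I extract, which depends on how much viral RNA the cells contained and what else the protein picked up.

The pattern is known for human RIG-I E373Q overexpressed in knockout 293T cells with Sendai or measles virus: yield roughly triples while ISRE activity sits near background. Host RNA probably crowds viral RNA off that mutant, though its constitutive signaling could reduce infection, and dilution may contribute. My protein, cells, virus and reporter all differ, so I have to check whether any of this carries over.

I'd begin by defining background with a GFP pulldown. My starting conditions would be 250 ng of RNA transfected into 2.5×10^5 cells per well, in 24-well plates read at 24 hours.

Next I'd ask whether doubling the bulk is enough to hide the signal. I'd make a dilution series of the wild-type sample, always filled to 250 ng with RNA from uninfected DF-1 cells. With a twofold yield difference, the deciding well holds 125 ng of pulldown RNA. If it responds while the mutant well stays flat, I need more than dilution to explain the result. A further well with 125 ng from each pulldown would show whether the mutant material dampens that response.

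The most informative step is viral RT-qPCR on both the starting lysates and the pulldowns, with pulldowns corrected for protein recovery. If the mutant lysate contains less, I should suspect suppressed infection. If lysates agree but the mutant carries less, capture is reduced, as host RNA competition would predict even with recognition intact. If it carries just as much, the candidates are dilution, reporter inhibition and viral RNA that doesn't stimulate.

I'll reserve lysate and protein aliquots from the first experiment and let those measurements decide what I say about capture.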